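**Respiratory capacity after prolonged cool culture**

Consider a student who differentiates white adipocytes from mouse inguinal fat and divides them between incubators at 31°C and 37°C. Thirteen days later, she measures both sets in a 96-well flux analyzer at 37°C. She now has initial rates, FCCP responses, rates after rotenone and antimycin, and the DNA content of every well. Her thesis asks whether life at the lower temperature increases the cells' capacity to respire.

The difference in maximal respiration between cool-adapted and control adipocytes depends on the temperature at which it is measured. Adapted cells reach a higher maximum at 31°C, but may merely equal controls at 37°C. Their basal rate, by contrast, is some two to three times higher in either case. Equal peaks on the student's plate would consequently prove neither constant capacity nor an adaptive fall in reserve.

The proper design crosses the two culture temperatures with the same two assay temperatures. Plates carrying both groups rest without CO2 for about 90 minutes at their assay temperature, and FCCP is titrated in each condition from a starting dose of 1 µM. With rates normalized to DNA, and R denoting the rate after rotenone and antimycin, the calculations are as follows.

- Basal = initial rate − R
- Maximal = peak FCCP rate − R
- Spare = maximal − basal

Groups are compared within each assay temperature, and the interaction is tested separately for each quantity. Because the evidence rests on one laboratory's cultures, any gain should be checked against mitochondrial DNA content, respiratory complex subunits and ADP-stimulated respiration in isolated mitochondria.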